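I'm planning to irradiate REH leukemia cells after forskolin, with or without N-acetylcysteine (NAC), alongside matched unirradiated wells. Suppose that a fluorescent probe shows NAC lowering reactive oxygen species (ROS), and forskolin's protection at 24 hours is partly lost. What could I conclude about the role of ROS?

Best answer: Most people would ask whether the scavenger worked, but your probe would cover that. The subtler issue is crediting a drug's entire effect to its known target when it might also alter the outcome another way. Blocking one neuronal calcium channel, for example, can actually raise calcium entry by prolonging the voltage spike.

NAC's known second effect in these cells needs a particular partner. With 8-CPT-cAMP, it causes apoptosis that mimics lost protection, so that experiment needs ascorbate, with toxicity judged from the combination. Your agonist is forskolin, which doesn't become lethal with NAC.

Keep NAC and read the result in the ordinary way. It would support a contribution of ROS to forskolin's protection, and you should state the conclusion for that agonist.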